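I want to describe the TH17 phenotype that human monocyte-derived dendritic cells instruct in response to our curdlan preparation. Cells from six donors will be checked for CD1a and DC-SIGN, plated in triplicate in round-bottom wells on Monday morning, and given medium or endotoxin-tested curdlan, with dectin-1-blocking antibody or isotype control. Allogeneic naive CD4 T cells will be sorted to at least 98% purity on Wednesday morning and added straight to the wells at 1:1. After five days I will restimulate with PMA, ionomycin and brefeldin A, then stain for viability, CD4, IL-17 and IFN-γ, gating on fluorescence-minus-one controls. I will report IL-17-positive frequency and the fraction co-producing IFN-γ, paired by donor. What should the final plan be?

My readout depends on having enough IL-17-positive cells to describe, and that is the weak point. Curdlan should induce IL-1β, IL-6 and IL-23, but these expand IL-17 production from human memory cells much more readily than they induce it in naive cells. Only a minority of my naive cells will be alloreactive, and five days is short for differentiation. I think there is a substantial risk of seeing mostly IFN-γ with a trace of IL-17. That trace could come from the up to 2% of contaminating cells, and the co-producing fraction would rest on a handful of events.

The 48 hours before T cells arrive could also matter, as the dendritic cells will be past peak cytokine secretion. However, I am adding T cells without washing, so the accumulated cytokines and curdlan remain, and I see no strong reason to move the schedule. Endotoxin testing and dectin-1 blockade address whether the effect belongs to the glucan, while pairing handles donor variation. PMA will lower surface CD4, but sorted input allows a generous gate. None of these controls would tell me whether a blank result meant inactive dendritic cells or unresponsive naive cells. Longer culture might help, but would also give contaminants more time to expand.

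On Wednesday I will therefore also collect CD45RA-negative, CD45RO-positive memory CD4 cells from the same sort and run them alongside the naive cells under every condition, plating the extra dendritic cells on Monday. I will report IFN-γ co-production only where pooled triplicates contain at least 100 IL-17-positive events. If only memory cultures respond, I will describe the result as promotion of an existing TH17 response, and a faint signal in the naive wells will not be enough for me to claim instruction.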